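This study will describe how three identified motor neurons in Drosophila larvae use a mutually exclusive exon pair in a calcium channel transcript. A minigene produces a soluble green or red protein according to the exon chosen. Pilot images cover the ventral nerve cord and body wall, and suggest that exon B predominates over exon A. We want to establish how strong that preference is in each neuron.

Somata and terminals will be analyzed separately, and neurons will be compared only within a compartment. Pooling could create false differences, because terminal reporter ratios can lean further toward the predominant exon.

Both color assignments will be imaged at fixed settings, excluding aggregates. The primary outcome for each neuron and compartment will be sqrt(R1 × R2), the molar B:A reporter ratio. Here R1 denotes red/green with B red, and R2 denotes green/red with B green. Relative red detection, sqrt(R1/R2), will be checked for consistency among neurons.

The secondary outcome will be D = log2[(terminal B/A)/(soma B/A)], calculated per animal and averaged per construct. A shared sign will support an exon-linked shift, and reversal will indicate a color artifact. The constructs' mean will estimate the color-independent shift, and their half-difference the color contribution. We predict positive D, but tests will be two-sided because prior support is narrow.

Sensitivity analyses will use sparser expression and alternative backgrounds. We will not infer native isoform abundance or localization from fluorescence alone.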